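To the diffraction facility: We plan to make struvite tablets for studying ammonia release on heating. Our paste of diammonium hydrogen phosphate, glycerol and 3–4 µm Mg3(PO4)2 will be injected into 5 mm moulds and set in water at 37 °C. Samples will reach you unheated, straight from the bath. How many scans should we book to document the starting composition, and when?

Decomposition during oven drying is the common worry with struvite, but your samples skip that step.

Before booking, consider that you are committing to one aggressive preparation, and yield often falls once a step is overdriven. Feeding extra ascorbate to a copper enzyme that breaks down cellulose can reduce its output, probably through a harmful by-product. Your overdriven step is milling, which probably hinders water entry even in small tablets. Replicate scans would just confirm tablets unfit for your study.

In this water-free paste, fine powder reacts no more completely and gives dittmarite with hardly any struvite. Switch to about 13 µm, blending in a quarter fines only if filling the moulds is difficult. Then book six scans, covering triplicates at three and seven days. Request Rietveld quantification of struvite, dittmarite, newberyite and residual Mg3(PO4)2, because even the coarse tablets will be mixtures.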